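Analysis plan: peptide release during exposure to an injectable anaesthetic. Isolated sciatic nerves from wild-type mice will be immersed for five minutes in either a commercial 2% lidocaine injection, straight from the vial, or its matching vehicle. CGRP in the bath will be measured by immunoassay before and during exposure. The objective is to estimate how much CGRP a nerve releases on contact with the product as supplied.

A 2% solution contains about 70 mM lidocaine, well past the 30 mM at which CGRP release can bypass TRPA1 and TRPV1. That would undermine a test of those channels, which calls for 10 mM. Our objective, however, is total release at product strength, so peptide released by any route counts, and dilution would change the exposure of interest. We will subtract each nerve's baseline and report the mean difference from vehicle with its 95% confidence interval. The injection will be applied undiluted.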